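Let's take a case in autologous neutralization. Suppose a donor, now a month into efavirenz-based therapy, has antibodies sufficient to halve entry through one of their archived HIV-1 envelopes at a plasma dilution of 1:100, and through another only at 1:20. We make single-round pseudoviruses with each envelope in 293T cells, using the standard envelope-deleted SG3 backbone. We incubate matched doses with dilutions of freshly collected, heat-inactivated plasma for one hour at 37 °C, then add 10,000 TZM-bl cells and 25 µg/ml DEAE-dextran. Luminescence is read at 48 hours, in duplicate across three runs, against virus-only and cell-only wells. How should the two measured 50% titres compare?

From antibodies alone I'd expect a fivefold difference, but I have to ask what else this plasma contains. The donor is taking efavirenz, which survives heat inactivation and stays in the wells during infection. Both pseudoviruses use SG3's drug-sensitive reverse transcriptase, and both need reverse transcription to switch on the reporter.

Is there enough drug to matter? Plasma levels are roughly 3 to 12 µM, so a 1:100 dilution leaves about 30 to 120 nM. Inhibition in culture takes only a few nanomolar. Protein binding softens this, but the donor's albumin is diluted too. I'd therefore estimate that drug alone halves the signal at dilutions of several hundred to a few thousand, where either antibody activity contributes little. Virus-only and cell-only wells contain no donor plasma, so they can't expose this, and it would reproduce across runs.

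I expect both measured titres to be much higher than the antibody titres and nearly equal, very roughly around 1:1,000, with the fivefold difference largely erased. To recover it, I'd purify IgG on protein G, wash and buffer-exchange it thoroughly, and express results as plasma equivalents. I'd also run an MLV-envelope control on the same backbone, which should be inhibited by the plasma but not by the purified IgG.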